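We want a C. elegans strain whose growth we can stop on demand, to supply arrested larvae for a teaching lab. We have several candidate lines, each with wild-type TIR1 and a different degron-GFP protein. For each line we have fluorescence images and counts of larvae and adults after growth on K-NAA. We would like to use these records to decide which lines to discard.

Arrest occurs when a protein falls too low in the cells that need it, when they need it. An image reports only detectable protein in the cells viewed, at that moment. GFP loss therefore need not imply arrest.

Your counts also depend on the compound, since IAA can arrest a line that K-NAA does not. Why and how often remain unknown, and neither is always stronger.

It follows that you must measure both outcomes. Before discarding a line, score it and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium.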